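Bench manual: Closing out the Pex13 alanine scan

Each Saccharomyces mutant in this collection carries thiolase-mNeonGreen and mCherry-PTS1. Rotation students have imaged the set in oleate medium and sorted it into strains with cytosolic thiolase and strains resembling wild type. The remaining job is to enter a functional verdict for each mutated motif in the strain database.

1. Record clearly defective strains now, as they need no sensitizing. Leave the others open, because abundant Pex7 can deliver thiolase despite poor recycling.
2. Give those strains and wild type a tetracycline-responsive riboswitch immediately before the PEX7 start codon. Keep unmodified versions and a knockout as references.
3. Grow everything in rich medium containing 250 µM tetracycline, 2% glycerol and 0.1% oleate (30 °C, 16 hours). Confirm by blotting that repressed strains all retain about one tenth of their Pex7. Wild type must still import, so repress less if necessary. Getting this level right matters most, and published guidance is thin.
4. Measure both reporters' organelle-to-cytosol ratios. Enter "required when Pex7 is limiting" if only thiolase falls behind wild type after repression. Loss of both signals suggests general damage.
5. Spin native-expression lysates at 2,000g, then spin the supernatants at 20,000g. A raised pellet share of Pex7 suggests trapping that imaging missed. To check specificity, confirm that it vanishes without Pex18 and Pex21 and largely survives removal of the PTS1 receptors.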